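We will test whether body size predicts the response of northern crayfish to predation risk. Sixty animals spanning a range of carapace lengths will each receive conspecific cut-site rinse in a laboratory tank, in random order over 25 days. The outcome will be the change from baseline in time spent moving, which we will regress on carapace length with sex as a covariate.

A preliminary analysis will determine the cue supply. Daily donor killing presumes that freezing abolishes activity, yet northern crayfish rinse reduces movement after approximately a month at −20°C, even at one donor per 10 L. Because outcomes are inconsistent between laboratories, we will compare 25-day-old rinse and fresh rinse, both at that dilution, with water in separate animals. Weaker thawed rinse will mean diluting less or retaining fresh donors. If it matches fresh and outperforms water, all size trials will use aliquots of one frozen pool, sparing further donors.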